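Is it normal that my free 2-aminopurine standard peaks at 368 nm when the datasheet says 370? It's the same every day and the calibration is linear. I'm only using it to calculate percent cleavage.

Yes, that's normal, and you can carry on. The emission band of 2-aminopurine is broad, and a 2 nm difference is within the usual variation between instruments, arising from wavelength calibration, detector response and whether the spectrum is corrected. A stable peak and a linear calibration are what you want to see.

It won't affect your percent cleavage, because the intensity is nearly identical at 368 and 370 nm, and you're comparing readings taken on the same instrument. Pick either wavelength and use the same slits, gain, buffer and temperature for samples and standards.

For the calculation, subtract the uncleaved substrate's signal from your sample's, divide by the difference between fully cleaved and uncleaved substrate, and multiply by 100. What you use for the fully cleaved value depends on your product:

- If the reaction releases the free base, your standard at the matching concentration gives you that value directly.
- If the 2-aminopurine stays in a nucleotide or oligo fragment, use a reaction run to completion, since the product's brightness can differ from the free base, especially when neighbouring bases still quench it.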